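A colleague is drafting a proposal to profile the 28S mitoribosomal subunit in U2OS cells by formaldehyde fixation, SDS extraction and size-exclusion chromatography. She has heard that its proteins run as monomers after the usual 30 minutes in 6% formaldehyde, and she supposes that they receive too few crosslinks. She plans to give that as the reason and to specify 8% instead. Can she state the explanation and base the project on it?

She can call it likely, but she cannot state it as fact or rely on it. After that treatment, U2OS 28S proteins do elute only as monomers, as do most Complex I proteins, while many other assemblies persist. The cause is unsettled, because heavily crosslinked particles could instead be lost when the lysate is cleared. Recovery at 8% is also unproven. Her project need not depend on either point, since the subunit resolves well when extracted natively. The proposal should specify unfixed cells, native extraction and size-exclusion chromatography without SDS.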